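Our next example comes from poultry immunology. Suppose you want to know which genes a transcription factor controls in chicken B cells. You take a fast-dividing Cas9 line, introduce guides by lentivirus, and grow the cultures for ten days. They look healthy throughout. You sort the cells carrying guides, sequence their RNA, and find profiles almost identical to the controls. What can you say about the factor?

That RNA comes from a mixture of true knockouts and cells whose gene still works. Over ten days, the working cells may take over, or the knockouts may adapt, all in a healthy-looking flask. A large response on day 4 could be invisible by day 7.

So you cannot yet say that the factor does little. Harvest again around day 4, or day 2 for an essential gene, with controls collected alongside. Findings differ among laboratories, so keep a late sample too, and see for yourselves whether the response fades in chicken cells.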